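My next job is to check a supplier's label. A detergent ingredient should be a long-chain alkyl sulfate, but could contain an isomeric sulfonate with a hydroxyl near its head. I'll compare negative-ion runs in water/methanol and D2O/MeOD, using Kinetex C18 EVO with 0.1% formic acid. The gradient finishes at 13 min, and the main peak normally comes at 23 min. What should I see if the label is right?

The mass is straightforward. The sulfate has one exchangeable hydrogen, so its anion keeps its m/z, whereas the hydroxy isomer has two and gains 1.00628.

The time is less obvious, because I'd be recognising a peak by its position after replacing the solvent, ten minutes into an isocratic hold. Positions are fairly dependable while a gradient is rising fast, probably because it swamps differences between eluents. Once it levels off, some compounds shift a long way, for reasons that haven't been worked out.

Both my candidates have a polar head and a long apolar tail, which is the susceptible shape. If I inspected only 23 min, I could find no sulfate ion and reject a correctly labelled product. I might then take an unfamiliar early peak for an impurity.

On this column, such surfactants can elute as much as 10 min or so sooner in D2O/MeOD. So a correct label most likely means an unchanged m/z in a sharper peak at around 13–16 min. I'll acquire both candidate precursors from 11 min, ahead of the gradient's end, to 26 min, and run an authentic alkyl sulfate in both eluents. I'll pair peaks across that entire span by accurate mass and fragments, taking care not to read the carbon-13 peak, only 0.0029 Da below a deuterium shift, as the hydroxy isomer.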